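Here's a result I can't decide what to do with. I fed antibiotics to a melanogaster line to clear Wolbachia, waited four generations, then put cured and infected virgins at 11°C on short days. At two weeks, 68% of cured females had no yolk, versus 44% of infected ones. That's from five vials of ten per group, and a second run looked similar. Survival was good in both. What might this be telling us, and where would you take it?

Wolbachia may be promoting egg development in the cold, and a repeated 24-point gap is worth pursuing. It could reflect the timing or depth of arrest, since yolk often appears in the first fortnight, recedes near three weeks and later returns. Antibiotics also disturb gut bacteria, and treatment can bottleneck a line or leave lingering mitochondrial effects.

I'd confirm infection status by PCR, seed both stocks' food with faeces from untreated males, and cross them reciprocally. The daughters have matching nuclear genomes, but only those with infected mothers carry Wolbachia. Dissect about ten vials per group at one, two, three, four and six weeks to locate each group's yolk minimum, scoring blind with vial as the replicate. Include young 25°C females, since cured flies might simply mature slowly.

If the two-week gap disappears, suspect microbiota or drift. If it follows the mother, repeat with independently cured lines, ideally including reinfection, before moving on to mechanisms such as insulin signalling.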